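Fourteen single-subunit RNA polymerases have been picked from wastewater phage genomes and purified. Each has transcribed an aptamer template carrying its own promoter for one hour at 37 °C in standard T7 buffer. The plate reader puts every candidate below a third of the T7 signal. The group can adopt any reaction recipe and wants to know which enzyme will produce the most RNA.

Observed output equals peak output multiplied by the fraction retained at the assay pH. In T7 buffer, that fraction approaches one for T7 but may be a half to a sixth for a candidate peaking near 6.5. Dividing by T7 cannot cancel unequal fractions, and even pH 7.0 can miss most of the gain.

Therefore, before ranking, test MES at pH 6.5 alongside HEPES at 7.5. Dilute into one neutral dye buffer, then divide each candidate's best blank-subtracted signal by T7's best. How often acidic optima occur is unknown, so test every candidate.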